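A correction misleads when its reference behaves differently from the way we assume. In RNA sequencing, scaling counts by library size assumes that every gene rises in proportion to total reads. Many do not, and the leftover trends can create or erase correlations between genes.

Similarly, immunologists judge mutant B cells against normal ones in the same mouse. A strong mutant can slow its neighbours' division, so the gap overstates its own gain. In both cases, trouble with the reference passes for a finding.

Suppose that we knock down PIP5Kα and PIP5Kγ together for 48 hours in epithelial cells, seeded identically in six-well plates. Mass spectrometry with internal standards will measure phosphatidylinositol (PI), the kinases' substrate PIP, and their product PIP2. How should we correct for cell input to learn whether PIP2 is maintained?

The natural denominator, PI, undergoes the treatment too. Like library size, it is assumed to track input, and like the neighbouring B cells, it can respond. This knockdown can lower PI in viable cells, though the evidence covers only one line. A hypothetical 20% fall would conceal a 20% PIP2 loss and inflate PIP/PI by 25%, mimicking compensation.

First compare PI, divided only by its internal standard, between treated and control wells, with cell counts alongside. Use the ratio only if the confidence interval excludes a consequential shift. Otherwise, normalise to an independent measure of input. Protein may prove too noisy, in which case report the change as undetermined and switch to a 30-minute pan-PIP5K inhibitor dose series, checking PI again.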